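Does a band in the right place contain the right molecule? Biochemists locate transcription starts by withholding a nucleotide and measuring the stalled RNA. Yet RNA from a later start can slip past the stop and reach the length expected from an earlier one, which then gets the credit.

Similarly, DNA damage makes some cells produce a small protein identical to the tail of focal adhesion kinase. On a blot it passes for a cleavage fragment, although its distinctive transcript gives it away. In both cases, size lets one molecule borrow another's identity.

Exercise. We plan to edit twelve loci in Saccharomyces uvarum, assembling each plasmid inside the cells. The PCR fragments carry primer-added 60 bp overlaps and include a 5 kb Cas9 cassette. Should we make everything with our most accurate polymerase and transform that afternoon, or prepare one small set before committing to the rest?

Solution. The overlaps are essential but contribute almost nothing to size. Like the RNA and the protein, a cassette missing one would be accepted because of where it runs. In baker's yeast, incomplete ends probably explain some colonies that grow without Cas9, and can matter more than copying errors. For this relative, that is a suspicion to check before twelve experiments depend on it.

Prepare the small set. Purify and dilute each fragment, then re-amplify it with primers of about 20 nucleotides at its extreme ends. Avoid the tailed primers, which would rebuild anything missing. Include a water blank and, ideally, an assembled plasmid. If the plasmid amplifies and a fragment doesn't, remake it with another polymerase, such as PrimeSTAR GXL, accepting some loss of fidelity. Scale up once it passes.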